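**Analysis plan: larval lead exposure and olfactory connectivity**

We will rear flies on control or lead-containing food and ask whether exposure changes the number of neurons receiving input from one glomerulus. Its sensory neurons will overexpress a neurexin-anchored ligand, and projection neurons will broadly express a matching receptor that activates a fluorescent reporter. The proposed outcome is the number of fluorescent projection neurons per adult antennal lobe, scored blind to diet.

Fluorescence records ligand contact, and overexpressed neurexin fusions can label non-partners despite reaching active zones, most plausibly through extrasynaptic ligand. Because findings differ across laboratories, we will first test ours in unexposed flies beside synaptobrevin and syndecan fusions, which spare other glomeruli's uniglomerular neurons but miss some partners. We will count labeled uniglomerular neurons inside and outside the donor glomerulus in 10–20 lobes per ligand and in driverless controls. Diets will be compared only with a ligand that labels known partners and leaves outside counts at background.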